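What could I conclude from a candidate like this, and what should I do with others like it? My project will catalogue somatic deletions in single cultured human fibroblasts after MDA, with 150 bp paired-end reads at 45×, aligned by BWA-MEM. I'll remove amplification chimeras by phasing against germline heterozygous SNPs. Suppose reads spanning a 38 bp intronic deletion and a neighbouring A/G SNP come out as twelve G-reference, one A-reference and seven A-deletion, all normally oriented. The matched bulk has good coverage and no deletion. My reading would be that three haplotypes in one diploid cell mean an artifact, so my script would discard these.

The third haplotype here consists of one read. Without it, twelve G-reference and seven A-deletion reads are just what a heterozygous deletion should give.

What separates the cell from the bulk, besides any somatic mutation? It went through MDA, so the clean bulk argues against inheritance but cannot exclude an amplification artifact. Normal orientation rules out inverted chimeras, while leaving those that jump forward along a strand.

Would such a jump give seven deleted reads out of eight? An artifact usually leaves plenty of intact A copies, because the other original strand is also amplified. An early error with uneven strand amplification could still do it, so that remains a risk.

Could a real deletion yield one A-reference read? A G-reference molecule needs only a miscall, a polymerase error or a template switch to acquire that label. The two alleles also align differently. BWA-MEM tends to clip reads with a 38 bp gap near an end, undercounting the deletion, and a read ending in breakpoint homology can look like reference. That last explanation fails if this read truly contains the deleted sequence, but the others survive.

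Each error is uncommon, yet the script gives any single read a veto. Deeper coverage offers more chances for a stray read, so it would preferentially discard real deletions at the best-covered sites. Three haplotypes indicate an artifact only when the third exceeds background, and your data can supply that background. Germline heterozygous deletions of similar size beside heterozygous SNPs are known to be real and have passed through the same amplification and alignment.

Measure how often those show reference reads on the deleted haplotype in your single cells, and use that distribution to replace the automatic discard. If one in eight falls within their ordinary range at comparable depth, retain this and similar candidates as probable somatic deletions. If it clearly exceeds that range, exclude them. Until then, this is a plausible deletion that one read has not disproved.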